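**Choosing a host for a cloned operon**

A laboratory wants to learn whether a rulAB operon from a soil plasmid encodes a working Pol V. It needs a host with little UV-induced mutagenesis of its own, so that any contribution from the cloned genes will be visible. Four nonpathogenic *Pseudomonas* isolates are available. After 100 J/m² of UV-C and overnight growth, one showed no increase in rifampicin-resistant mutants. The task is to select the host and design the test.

Most people would take the unresponsive isolate, introduce the operon and repeat the same exposure. Yet that isolate may be highly mutable and merely easy to kill. Mutants are counted only if they survive, and a culture reduced to a few survivors can look normal by morning. Pseudomonads with several native Pol V operons can behave this way, showing little at 100 J/m² but increases of tens of fold at a small fraction of that dose. The same harsh exposure could also make a functional cloned operon appear inactive.

Establish the host's background across doses first.

1. Grow independent cultures of each candidate to mid-exponential phase, together with controls that have and lack Pol V.
2. Distribute each culture across 0, 2, 5, 10, 20 and 100 J/m². Use the same medium, cell density and depth throughout, since shielding alters the dose received.
3. Plate from these suspensions at once. Survival is the exposed viable count divided by the unexposed count. Values from cells irradiated on agar may not apply.
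4. Allow overnight regrowth in the dark, then divide resistant cells by total viable cells to obtain mutant frequencies.
5. Divide the median frequency at each dose by the median at zero. Compare treatments with a rank-based test, adjusting for multiple comparisons.
6. Add lower doses if the smallest exposure produces the largest response or still kills heavily. If no exposure kills, inspect the lamp and shielding. The suggested range has a narrow evidence base, and very tolerant hosts may need more UV.
7. Choose a host whose response stays small across the series, including where survival is good. Check its genome for rulAB and imuC. Some induction can occur without Pol V, so the background need not be zero.
8. Compare that host carrying the operon with the same host carrying empty vector, again across the series, and report survival beside induction.

Greater induction with the operon than with the empty vector supports the conclusion that the cloned genes function.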